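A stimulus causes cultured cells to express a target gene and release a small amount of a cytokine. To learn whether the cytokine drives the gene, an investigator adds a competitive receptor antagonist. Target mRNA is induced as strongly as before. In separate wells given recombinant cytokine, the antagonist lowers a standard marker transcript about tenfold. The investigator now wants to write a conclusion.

**Question 1. Could the cytokine still be essential?**

Yes. Genes sharing a receptor may saturate at widely different doses. If the target needs only a hundredth of the available cytokine for full induction, removing nine tenths changes nothing, although the marker may plunge. Even scant secretion can be enough.

**Question 2. How should the antagonist concentration be chosen?**

Choose it using the target. Measure both transcripts across cytokine dilutions at the planned time, continuing until the target reaches baseline. Effective ligand is L/(1 + B/K), for cytokine concentration L, antagonist concentration B and dissociation constant K. It must lie near the bottom of the target's curve. Verify that a nontoxic dose nearly abolishes target induction by a saturating cytokine challenge covering plausible endogenous levels.

**Question 3. What would justify concluding independence?**

Test vehicle, stimulus and cytokine, each with and without antagonist. Receptor independence under those conditions is supported if the target's cytokine response disappears while its stimulus response is unchanged. Without that control, a contribution remains possible. Cross-check by knockdown, measuring cellular and secreted protein, since partial depletion may also leave the target saturated.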